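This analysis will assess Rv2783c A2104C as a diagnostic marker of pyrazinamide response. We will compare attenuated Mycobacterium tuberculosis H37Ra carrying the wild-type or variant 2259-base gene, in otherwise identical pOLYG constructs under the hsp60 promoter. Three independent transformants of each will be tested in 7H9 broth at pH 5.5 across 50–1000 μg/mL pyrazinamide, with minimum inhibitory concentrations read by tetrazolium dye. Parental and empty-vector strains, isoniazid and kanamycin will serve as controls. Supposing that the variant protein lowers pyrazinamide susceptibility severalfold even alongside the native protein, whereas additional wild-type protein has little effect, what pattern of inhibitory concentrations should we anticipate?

I first want to place the baseline within the tested range. Pyrazinamide needs acid conditions, and at pH 5.5 I would expect susceptible H37Ra to be inhibited at roughly 50 μg/mL, give or take a dilution. A three- to fivefold shift from there gives about 150–250 μg/mL, and even a baseline of 100 leaves room below the 1000 ceiling. The lower end is tighter: controls may be inhibited in the first well, making the fold change a lower bound. To hide a fourfold shift entirely, though, the baseline would have to be about 12 μg/mL or less, which is less likely.

Could unequal expression mimic an effect of the variant? The constructs share their backbone and promoter and differ at one base in 2259, far from the translation start. I would expect little systematic difference in expression. Individual hsp60 constructs can rearrange or lose expression, but that should appear as a discordant transformant among the three. More decisively, extra wild-type protein is assumed to have little effect, so a modest dosage difference could not explain a severalfold shift.

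I also wonder whether growth at pH 5.5 is too slow for the dye. Acid does reduce growth and signal, but all strains share that handicap, and tetrazolium reduction should remain readable against drug-free wells at the same pH. It would change the answer only if those wells barely developed colour.

I therefore anticipate that the parental, empty-vector and wild-type-gene strains will cluster at roughly 50–100 μg/mL, possibly recorded as 50 or below. All three variant transformants should sit severalfold higher, roughly 150–400 μg/mL, despite retaining the chromosomal gene. Isoniazid and kanamycin values should be essentially the same across strains, since pOLYG is selected with hygromycin and does not itself confer kanamycin resistance.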